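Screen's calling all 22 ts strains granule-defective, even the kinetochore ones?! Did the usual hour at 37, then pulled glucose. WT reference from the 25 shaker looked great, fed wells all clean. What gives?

My bet is the hour at 37°C, which can itself suppress glucose-starvation granules, possibly by inducing chaperones. Your mutants were heated and your reference wasn't, so the screen can't separate genotype from temperature. Clean fed wells only show that granules weren't present without starvation.

Split one log-phase WT culture between 25°C and 37°C for the hour, using the same plate type, volume and washes as the screen. Do the same with two or three mutants, including a kinetochore strain. Withdraw glucose at each culture's temperature, keep fed controls, and score at 10, 20 and 30 minutes. If heated WT drops too, you have your explanation. Reduce the heat exposure rather than starving longer, since granules can start resolving by 30 minutes and late scoring can hide slow assemblers.

If WT is poor at both temperatures in the plate, suspect handling, especially if your good reference came from a flask. Leftover medium in wells can carry enough glucose to suppress granules, so add a wash or use a filter plate. Match aeration and density too, aiming for OD600 0.4 to 0.6.

If WT is fine at both temperatures but the mutants are poor even at 25°C, check their shared background and reporter brightness, and use the collection's own parent as the reference. If only heated mutants fail, check viability with methylene blue and try a shorter shift, since general sickness is likelier than 22 specific hits.

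For the rerun, put WT wells on every plate and take them through every step. Start with ten minutes in medium prewarmed to 37°C, then ten without glucose. How soon suppression sets in is uncertain, so first test WT after 0, 10, 20, 30 and 60 minutes of heat. Use the shortest shift that inactivates the alleles you care about while keeping WT near its unshifted response. A real hit loses substantially more of its response on shifting than WT does.

Slow alleles may need an hour at a semi-permissive 33°C, or an auxin degron or repressible promoter to avoid heat. Negatives are inconclusive until you confirm inactivation. Treat the current calls as unscored, but keep the images, since differences among the equally heated mutants may suggest which to retest first.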